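Dear colleague,

Expanding human natural killer cells with cytokines is meant to provide plenty of active cells for transfer into mice. Yet cells stimulated right up to harvest can cause rapid weight loss in irradiated mice that make human IL-15, probably because they arrive still activated. A few days of cytokine-free rest can prevent it.

What travels beyond immunology is that washing replaces the liquid around a cell while leaving its internal condition much as it was. With that in mind, I read your plan.

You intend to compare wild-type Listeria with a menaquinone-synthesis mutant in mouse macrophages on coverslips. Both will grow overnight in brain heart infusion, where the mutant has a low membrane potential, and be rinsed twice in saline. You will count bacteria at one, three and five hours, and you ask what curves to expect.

Your bacteria also pass straight from a generous culture into a host, with only a rinse between. The broth corresponds to the cytokine medium, although what persists is probably a stock of reusable menaquinone in the membrane. Expect the curves to run together, tempting you to call synthesis unnecessary. Low membrane potential in broth does not show that too little remains for growth in a macrophage.

Before interpreting those curves, repeat with depleted bacteria. You cannot copy the immunologists' complete withdrawal, because the mutant needs some menaquinone to grow in defined medium. Start with 25 ng/ml overnight, checking that yield falls and viability holds. Prepare both strains with limiting and ample amounts, and test each with and without add-back, whose dose may need to be much higher. Count doublings from after entry. I expect the depleted mutant to lag, and add-back should restore it if shortage is the reason.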